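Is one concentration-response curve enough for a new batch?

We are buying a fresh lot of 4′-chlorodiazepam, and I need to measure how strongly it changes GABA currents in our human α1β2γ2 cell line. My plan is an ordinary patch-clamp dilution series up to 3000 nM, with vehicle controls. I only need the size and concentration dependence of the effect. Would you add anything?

A rushed measurement could count rundown as drug effect, because both shrink the current and the highest concentrations usually come last. Provided your vehicle controls are matched in time, your design handles that.

The 4′ halogen may prompt someone to suggest a second curve with flumazenil. That matters when a compound looks inactive, since some 4′-halogenated benzodiazepines leave α1β2γ2 currents nearly unchanged alone and inhibit them with flumazenil present. You are using 4′-chlorodiazepam, though, which inhibits this receptor with or without flumazenil. The ordinary curve will show the effect you want to measure.

I would do it like this:

1. Establish a GABA concentration near EC10. Around 2 µM is a reasonable starting point for this receptor.

2. Prepare dilutions from 0.96 to 3000 nM, keeping the solvent concentration constant.

3. Apply GABA repeatedly until the response is stable. Set your seal and series resistance criteria beforehand.

4. Pre-apply each dilution without GABA, then apply it together with GABA. Benzodiazepines need time to act fully, so skipping this can understate the effect.

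5. Record vehicle cells on an identical schedule, and include diazepam in separate cells to check that the line responds normally.

6. Divide each response by that cell's starting GABA response. Divide this ratio by the corresponding vehicle ratio. Percentage inhibition is 100 × (1 − the corrected ratio).

7. Repeat in at least four independent experiments and plot the means with their uncertainty. Fit an IC50 only if the data define a plateau. Otherwise, give the inhibition at each concentration.

Go ahead with the single curve you planned, and enter the vehicle-corrected inhibition in the record for the new lot.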